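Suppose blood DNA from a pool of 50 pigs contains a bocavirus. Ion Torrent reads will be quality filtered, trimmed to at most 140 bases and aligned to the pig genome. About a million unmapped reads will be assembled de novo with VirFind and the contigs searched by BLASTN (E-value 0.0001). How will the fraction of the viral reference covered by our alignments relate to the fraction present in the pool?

I start from what an alignment requires. A stretch of viral DNA must enter the library, be sequenced, survive filtering and host subtraction, assemble, and resemble the reference enough for BLASTN to find it. Each step can lose sequence, so I expect coverage to understate what is present. If that proved wrong despite good quality scores and convincing E-values, what could have added coverage?

A chimeric contig is one candidate, since the assembler could join unrelated reads or combine strains from different pigs. But BLASTN aligns locally, so unrelated sequence attached to a viral segment would generally remain unaligned. A mosaic of strains would still consist of sequence present in the pool. To inflate coverage materially, misassembly would have to create long, convincing matches to regions absent from the reads, which is very unlikely. It could mislead me about whether one intact genome exists, but hardly about this fraction, provided I count each aligned reference position once.

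Could I instead be wrong by treating gaps as real absences? That is much easier. A million unmapped reads provide at most 140 megabases, but most will probably be residual pig or other nonviral sequence. A genome of about 5 kb needs roughly 40 full-length reads just for onefold depth, and several times that to assemble well. Virus from one or a few of 50 pigs could fall short. Bocavirus virion DNA is also single-stranded, so a standard double-stranded ligation library would underrepresent it, and terminal hairpins and divergent regions may be missed. These losses could be large, but all run in the expected direction.

I would read the covered fraction as a lower bound on the fraction present. The whole genome may well be in the pool even if the alignments cover only a small part. Mapping reads directly to the reference and using PCR across the gaps should recover more.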